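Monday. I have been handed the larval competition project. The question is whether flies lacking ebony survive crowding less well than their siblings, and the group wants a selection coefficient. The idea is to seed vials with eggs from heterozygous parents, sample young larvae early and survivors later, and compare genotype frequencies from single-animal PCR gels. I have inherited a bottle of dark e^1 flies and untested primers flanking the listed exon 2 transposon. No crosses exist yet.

My coefficient can only be as good as my genotype calls. Dark bodies tell me that ebony is impaired, but not where the lesion lies. In e^1, PCR across the listed site can give a normal-length band, so I could score every larva as wild type. With a transposon primer added, homozygotes could pass as heterozygotes, and I might mistake their absence for lethality.

Experience differs between labs, so I will check our dark homozygous adults first. A normal-length band disqualifies these primers.

Since any loss-of-function allele will do, I will order e^11 anyway. It lacks about 500 bp and has no detectable protein, although its mRNA is elevated, so I would verify it by western blot. I will find the deletion with overlapping amplicons, sequence the short one, and flank both breakpoints to get 1,000 bp versus about 500 bp.

I need about six generations of outcrossing. Before estimating selection, I must also see both bands in known heterozygous larvae and roughly 1:2:1 in uncrowded offspring. Otherwise I could mistake short-product bias for a fitness difference.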